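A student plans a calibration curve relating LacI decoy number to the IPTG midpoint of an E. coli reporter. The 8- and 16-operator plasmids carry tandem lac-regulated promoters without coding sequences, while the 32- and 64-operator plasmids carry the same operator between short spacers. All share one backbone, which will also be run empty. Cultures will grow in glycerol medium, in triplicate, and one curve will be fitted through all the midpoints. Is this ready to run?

Model answer. Carrying a plasmid can itself alter growth and fluorescence, but the shared backbone and empty control account for that.

More troubling is an axis that adds up sites from two different settings as though they were one unit. How much protein a site holds can depend on its neighbours and on competing traffic. If the setting changes partway along a series, its effect gets credited to the count.

In this series, only the short arrays can serve as promoters, and they need no coding sequence to do so. Should that weaken repressor binding, the long arrays would be stronger site for site as well as longer. The student could report a threshold between 16 and 32 sites that merely marks the change of design.

There is a specific reason to suspect this. With TetR in E. coli, spacer-separated operators outperform equal numbers within promoters, possibly because initiation interferes with binding. LacI need not behave alike, so the plan needs a direct comparison first. Build both designs at 16 and 32 operators, matching sites per cell, calculated as repeats × operators per repeat × plasmid copy number. Extend the IPTG series downward, and plot midpoint, leak and fold induction separately for each design. If LacI follows TetR, bare arrays should show lower midpoints, more leak and less fold induction. Unless the designs agree, construct the whole calibration from just one of them.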